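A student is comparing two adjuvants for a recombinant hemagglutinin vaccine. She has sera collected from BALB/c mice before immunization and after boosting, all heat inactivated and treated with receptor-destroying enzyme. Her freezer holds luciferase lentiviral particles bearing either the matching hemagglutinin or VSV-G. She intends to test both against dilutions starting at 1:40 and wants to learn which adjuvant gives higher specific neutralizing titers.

**Question 1. How do her readings arise, and what does the second virus contribute?**

Particles that enter cells deliver a luciferase gene, so serum that blocks entry reduces the light produced. Antibodies to hemagglutinin should reduce only the target signal. The unrelated VSV-G envelope reveals broader effects, such as damage to the cells, provided that the serum has no activity against VSV-G itself.

**Question 2. Does she have any reason to change that control?**

She does not. The concern arises with ferret sera, which can neutralize VSV-G nonspecifically despite heating and enzyme treatment. For those samples, the RD114-derived envelope RdPro would be the starting choice. Her sera come from mice, and mouse sera are not known to inhibit either envelope in this way. VSV-G is suitable and already in her freezer, so she should proceed as planned. Evidence on species differences is limited, but her ordinary control wells will show how her own samples behave.

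**Question 3. How should she run and interpret the assay?**

She begins with several pre-immune and boosted sera across the whole dilution series, including 1:40, using her usual cells, backbone and treatment. For each virus, she computes percent infectivity as 100 × (serum well − background) / (no-serum well − background). She confirms that VSV-G remains near 100% without a dose trend, sets the tolerance from the spread of no-serum replicates, and runs the remaining samples.

When VSV-G is flat and pre-immune serum leaves the target alone, a falling target curve after boosting indicates specific neutralization. She fits each curve, reads the dilution giving 50% infectivity, and compares log titers between adjuvant groups. No additional envelope or correction is needed.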